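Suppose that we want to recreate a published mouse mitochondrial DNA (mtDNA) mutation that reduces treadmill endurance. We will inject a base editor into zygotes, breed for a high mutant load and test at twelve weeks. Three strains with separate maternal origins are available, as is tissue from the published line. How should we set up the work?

Editing copies one change and leaves behind the genome in which it was described. A defect that needs two variants will vanish if only one is copied, and a partner that is harmless alone gives no warning. Here, the zygotes' mothers supply every other mitochondrial position. Unsuitable mothers could yield correctly edited mice that run normally, making a sound report look false.

For this allele that is only a suspicion, but it happens in Drosophila. The mutation CoI T300I is lethal at 29 °C with leucine at residue 109 of another subunit, CoIII, and is rescued by the proline that most stocks carry.

Therefore, sequence the whole mtDNA coding region of the published line and all three strains. Take zygotes from females of the original maternal lineage or its closest match, since backcrossing to males cannot correct the choice. Confirm the match in the edited line, and pilot the treadmill test before breeding a full cohort.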